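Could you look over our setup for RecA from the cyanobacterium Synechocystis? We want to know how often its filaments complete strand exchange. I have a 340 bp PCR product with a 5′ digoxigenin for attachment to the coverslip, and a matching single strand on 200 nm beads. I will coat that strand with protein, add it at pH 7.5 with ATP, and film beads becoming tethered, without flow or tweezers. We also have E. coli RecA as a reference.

Change the surface DNA first. Your PCR product is duplex to both ends, and in this assay even E. coli RecA hardly reacts with such targets at pH 7.5. An empty field would tell you little about your protein.

Keep the 340-nucleotide anchored strand, fully complementary to the invader, but pair it with a centered 264-nucleotide outgoing strand. The 38 unpaired nucleotides at each end probably make invasion easier.

Amplify each strand separately, using nested primers for the short one. Phosphorylate the unwanted strand's primer at its 5′ end and remove that strand with lambda exonuclease. Gel-purify the strands, anneal the target pair, and purify again, because bare anchors can catch beads without exchange.

Run the E. coli protein first, at 2 µM with 2 mM ATP and regeneration. Roughly 10–20% of encounters longer than 200 ms should survive washing, against a few percent at most without protein.

These expectations rest on limited work with E. coli RecA, so pilot your enzyme separately. Since tails may permit protein-assisted annealing, confirm displacement by moving the bead to the outgoing strand and counting release.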